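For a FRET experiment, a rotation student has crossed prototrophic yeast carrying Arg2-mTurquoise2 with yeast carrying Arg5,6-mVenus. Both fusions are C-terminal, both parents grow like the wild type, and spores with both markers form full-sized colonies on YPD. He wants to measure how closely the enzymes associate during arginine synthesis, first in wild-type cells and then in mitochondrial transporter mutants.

Most people would first sketch where the tags end up. Cleavage of Arg5,6 should put mVenus on the reductase and leave the kinase free to bind Arg2, so the design looks safe. Nevertheless, C-terminal tags on these two proteins can together cause arginine auxotrophy.

The sketch covers one contact, whereas growth depends on the whole pathway, whose assembly may absorb one disturbance but not two. The parents carry only one each, and YPD feeds the spores arginine. None of his observations could therefore have exposed the defect.

An informative test must combine both tags with arginine withdrawal. He should wash untagged, parental and double-tagged cells and spot tenfold dilutions from OD 0.5 on YPD, minimal medium, and minimal medium containing 1 mM arginine. If only the double needs the supplement, he should relocate or replace a tag and retest before measuring FRET.

Each mutant needs its own panel, because losing SAM5 can relieve this pair while making tagged Arg7 with Arg5,6 fail. The mechanism is inferred from plate growth in one background, so his own plates must decide.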